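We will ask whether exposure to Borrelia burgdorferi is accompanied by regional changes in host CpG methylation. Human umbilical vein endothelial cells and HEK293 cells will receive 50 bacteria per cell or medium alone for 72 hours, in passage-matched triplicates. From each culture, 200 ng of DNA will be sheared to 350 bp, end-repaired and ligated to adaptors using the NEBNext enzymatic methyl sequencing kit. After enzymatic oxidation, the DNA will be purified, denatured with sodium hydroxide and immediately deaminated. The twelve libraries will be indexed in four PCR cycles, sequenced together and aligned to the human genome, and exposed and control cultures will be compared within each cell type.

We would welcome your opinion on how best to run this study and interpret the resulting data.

Enzymatic methyl sequencing protects modified cytosines and deaminates the rest, so failed deamination reads as methylation and failed protection as its absence. Could either mislead here? With purified, freshly denatured DNA, these errors are typically below roughly 1% and a few percent, respectively. They also act genome-wide and in both groups, making them an unlikely source of replicated regional differences. The kit's lambda and pUC19 controls report both rates.

Run the study as planned, processing exposed and control cultures together. Within each cell type, test regions using cultures as replicates and control the false discovery rate. Consistent shifts across neighbouring, well-covered CpGs can be read as methylation changes accompanying exposure.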